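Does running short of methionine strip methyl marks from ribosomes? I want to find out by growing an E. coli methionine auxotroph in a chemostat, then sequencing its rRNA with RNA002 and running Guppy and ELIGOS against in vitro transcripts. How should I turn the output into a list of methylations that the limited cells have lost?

Sequence methionine-replete cells identically first. This pipeline misses m6A1618, all three m5C sites and m4Cm1402 in at least one normal E. coli strain, so you could blame methionine for losses that never occurred. Other labs' results are mixed, so test your own strain.

Downsample each replete replicate to the limited sample's depth (20 reads minimum) and compare each with the transcripts. Keep sites called every time and unexplained by neighbours within 10 nucleotides. List only those that disappear under limitation as candidates, send them for independent confirmation, and mark other absences undetermined.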